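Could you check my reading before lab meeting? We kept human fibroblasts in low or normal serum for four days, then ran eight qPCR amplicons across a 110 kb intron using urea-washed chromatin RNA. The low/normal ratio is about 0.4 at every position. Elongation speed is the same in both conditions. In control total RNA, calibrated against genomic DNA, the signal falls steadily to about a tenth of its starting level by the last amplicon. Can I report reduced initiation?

Yes. A flat ratio can hide faster splicing when excised introns stay on chromatin and decay slowly, because their 3'-weighted signal cancels the nascent gradient. But your control total RNA, which includes all the excised introns, falls steeply. Their degradation therefore far outpaces elongation, as is typical of long mammalian introns, and they cannot cancel the gradient.

Go ahead as usual. Average the ratios across amplicons within each biological replicate, and calculate a confidence interval across replicates. With elongation unchanged, report that productive initiation fell to about 40% of control.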